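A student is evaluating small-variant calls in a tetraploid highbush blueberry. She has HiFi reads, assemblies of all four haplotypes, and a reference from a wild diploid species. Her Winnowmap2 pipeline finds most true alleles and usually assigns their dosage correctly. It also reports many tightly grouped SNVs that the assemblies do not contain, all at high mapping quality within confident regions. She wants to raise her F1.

Question 1. Is polyploidy her main obstacle?

Probably not. Reads from sequence the reference lacks can land convincingly on similar repeats inside confident regions, doing more damage than dosage errors.

Question 2. How can she verify this?

She should simulate reads from her assemblies near 10-fold and 30-fold depth, keep those derived mostly from one-to-one regions, and compare calls with unfiltered runs. Precision should rebound and cease declining with depth.

Question 3. Which aligner should score higher?

She should expect minimap2 to, although sparse evidence makes her own comparison necessary.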